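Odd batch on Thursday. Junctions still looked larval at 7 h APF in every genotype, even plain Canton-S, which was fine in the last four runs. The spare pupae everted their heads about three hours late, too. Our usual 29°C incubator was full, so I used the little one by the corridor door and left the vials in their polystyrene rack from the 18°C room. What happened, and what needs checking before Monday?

My best bet is that the pupae were too cold and simply developmentally young. Late head eversion, along with immature junctions even in Canton-S, points to a delay of the whole animal. Eversion normally comes at about 12 h APF at 25°C and somewhat sooner at 29°C, so three hours late suggests that your 7 h samples were nearer 5 h by your usual standard.

The likeliest cause is that the little incubator runs below its display, or loses heat to the corridor draught. Sitting at about 23 to 25°C throughout would explain the delay. The rack probably added to it, since polystyrene shields cool vials from warm air. It's less likely to be the whole story, because development at 18°C runs at a bit under half the 29°C rate, so losing three hours would take about five hours without any warming.

To separate the two, put probes in two food vials equilibrated at 18°C, against the wall where the pupae sit. Move them to Thursday's shelf, one in the polystyrene and one in an open rack, and log them for seven hours during normal door traffic, then overnight if you can. If both level off low or fluctuate, it's the incubator, which needs adjusting or moving. If only the insulated vial lags, it's the rack. Check the probes in your usual incubator too, as that's the temperature you need to match.

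For Monday, reserve space in the usual incubator and move white prepupae into prewarmed vials in a wire rack. If it's still full, a 29°C water bath with weighted vials will do. Keep a few Canton-S spares to time head eversion again. If they're late at a verified 29°C, check how 0 h is being picked and recorded.

Leave Thursday's batch out of the 7 h data. If the shift was also inactivating GAL80ts, don't reuse it as an earlier time point, because induction may have been weak too.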